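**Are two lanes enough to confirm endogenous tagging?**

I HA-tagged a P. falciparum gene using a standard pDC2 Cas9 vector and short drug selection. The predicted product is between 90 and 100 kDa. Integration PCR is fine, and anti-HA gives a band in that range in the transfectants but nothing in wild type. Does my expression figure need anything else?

**Best answer:** Cas9 from pDC2 vectors often carries 3xHA and can persist after selection, giving bands near 168 kDa and sometimes 95 kDa, presumably a fragment. Wild type reveals neither. If your map shows HA-tagged Cas9, add stage-matched parasites expressing that Cas9 as their only HA protein, and confirm their 168 kDa band. Run a long gel and image it uncropped. Your band must be absent from both controls and, if the gene is floxed, vanish after excision. Resolve any overlap with a target-specific antibody. Evidence on persistence is limited, so check your line.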